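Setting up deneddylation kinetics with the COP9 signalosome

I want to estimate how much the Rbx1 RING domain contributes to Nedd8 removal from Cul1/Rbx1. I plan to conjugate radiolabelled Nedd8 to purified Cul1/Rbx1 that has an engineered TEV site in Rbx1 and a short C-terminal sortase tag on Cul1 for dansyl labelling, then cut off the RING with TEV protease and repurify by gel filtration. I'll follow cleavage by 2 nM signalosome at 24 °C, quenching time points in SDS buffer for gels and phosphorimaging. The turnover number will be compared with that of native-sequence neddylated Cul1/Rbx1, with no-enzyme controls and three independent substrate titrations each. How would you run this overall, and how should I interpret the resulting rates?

The proposed ratio compares substrates that differ in the RING, the Cul1 tag and dye, the TEV insertion and their handling. Only the first is of interest, and the reference carries none of the others, so their effects cannot cancel.

The tag deserves particular attention. Cul1 ends in a conserved, folded part of the winged-helix domain that carries Nedd8 on Lys720, and the signalosome must reposition this domain for cleavage by Csn5. Even a short extension there could plausibly change turnover severalfold, with or without dansyl. Successful neddylation would not show that it is harmless. Such an effect would not explain a thousandfold defect, but it would multiply directly into the estimate: a fourfold tag penalty would make a 250-fold RING effect look like a thousandfold one.

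Residual RING-containing substrate biases the result the other way. Since the RING helps activate the enzyme, its removal should slow cleavage greatly, and even 1% uncut material could dominate the early product. Gel filtration will barely separate these species, so cleavage and RING removal need checking by blot, and any small initial burst should be fitted separately.

The best design is to neddylate one tagged batch, split it for TEV or mock treatment, and repurify both identically. Native substrate and a tag-only version then reveal the effects of the engineering; alternatively, the tag can be omitted, since phosphorimaging does not need it. Intact substrate should be sampled over seconds, with substrate in excess and titrated to saturation. The RING-less form will probably need much longer incubations and more than 2 nM enzyme. If that requires single-turnover conditions, both forms should be measured that way.

The mock-treated to TEV-treated ratio of saturated rates estimates the RING's contribution, which is likely to be large. The planned comparison with native substrate gives the combined effect of RING loss and engineering, and probably overstates that contribution.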